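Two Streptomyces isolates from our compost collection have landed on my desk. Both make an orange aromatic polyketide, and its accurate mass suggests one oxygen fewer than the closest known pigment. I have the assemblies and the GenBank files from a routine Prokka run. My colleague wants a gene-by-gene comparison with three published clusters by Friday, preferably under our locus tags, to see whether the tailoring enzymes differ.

A default Prokka annotation omits coding sequences that overlap predicted RNAs, even a shaky tRNA on the reverse strand. antiSMASH won't fill such holes in an annotated record. If an oxygenase vanished that way, it would fit our mass so neatly that I might believe it.

So I'll start from each plain FASTA: `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir compostA compostA.fasta`. The published clusters' DNA gets the same treatment, though I'll keep their curated names. I can pair proteins by similarity and order, then add our tags by coordinates and strand, flagging disagreements.

Each apparent loss needs tblastn and a look at the gap. If only a tRNA sits there, I'll rerun Prokka with `--cdsrnaolap`. A complete, conserved frame across that tRNA goes down as present with an annotation conflict, while a contig ending too early means unresolved.

I don't know how often this happens, so these checks will have to tell me for our strains. Even a recovered oxygenase would still need an activity test.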